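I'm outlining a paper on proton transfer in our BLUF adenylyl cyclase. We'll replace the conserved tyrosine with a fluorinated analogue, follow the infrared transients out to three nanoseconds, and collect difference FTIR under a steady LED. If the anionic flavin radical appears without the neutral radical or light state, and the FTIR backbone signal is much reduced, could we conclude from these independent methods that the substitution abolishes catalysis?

Your argument relies on one null result covering the gap in another. That works only if the second method sees everything the first can miss. A pulsed method overlooks rare successes that would accumulate with time. A steady method seems to fix this, but if it reports a difference, it introduces another omission, namely everything that was on from the outset.

Your transients could miss a low yield of signalling state, and your backbone signal could be small because some cyclase is lit-like before the LED comes on. You would risk claiming that you had abolished a reaction that still runs well.

I wouldn't draw that conclusion. Such a variant can keep around half the normal kcat and a comparable kcat/KM, although the two causes I've suggested are unquantified. Check for a partial red shift in the visible spectrum under the LED, which seems a better clue. Then measure ATP-dependent kinetics in continuous light, and compare absolute dark rates with wild type. For now, the outline should say: "These spectra leave activity under continuous illumination undetermined, because low-yield activation or a pre-activated population remains possible."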